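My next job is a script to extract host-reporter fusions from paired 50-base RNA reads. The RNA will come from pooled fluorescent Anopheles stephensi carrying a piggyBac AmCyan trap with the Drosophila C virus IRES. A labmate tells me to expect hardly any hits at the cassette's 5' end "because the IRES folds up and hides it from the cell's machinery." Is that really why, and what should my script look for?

Folding is only a possible explanation, and the cause is unknown. What you should expect is splicing that skips the designed acceptor for a cryptic one 15 nucleotides before AmCyan's start codon. This removes the IRES, yet the mosquitoes can still fluoresce. That expectation rests on little data, so have the script discover each junction from the reads.

1. Take at least the first 14 bases of AmCyan as a tag, and verify that the genome has no match.
2. Find exact matches in both orientations.
3. Keep pairs in which the tag points toward a mate matching at least 47 reporter bases.
4. Walk upstream from the tag, record where the read stops matching the cassette, and trim there.
5. Map host remainders of 15 bases or more.

This should resolve roughly a tenth of the events in a large pool. The designed junction is beyond the reach of these reads, so give it a separate search. Have the script compare all junctions with host donors, allowing for insertions inside exons, and list the candidates for confirmation by genomic flanking PCR.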